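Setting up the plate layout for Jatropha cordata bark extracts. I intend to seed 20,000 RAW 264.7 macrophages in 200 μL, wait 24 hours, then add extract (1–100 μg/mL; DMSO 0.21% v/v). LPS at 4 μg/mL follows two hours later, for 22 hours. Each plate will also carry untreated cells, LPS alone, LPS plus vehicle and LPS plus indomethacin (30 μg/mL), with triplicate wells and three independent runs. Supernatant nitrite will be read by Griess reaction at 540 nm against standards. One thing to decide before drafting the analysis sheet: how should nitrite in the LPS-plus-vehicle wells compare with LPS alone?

The obvious expectation is that LPS plus vehicle will match LPS alone. DMSO can itself dampen macrophage inflammatory signalling and nitric oxide production, which could lower nitrite. However, that generally becomes appreciable at roughly 1% and above. At 0.21% for 24 hours, it is well tolerated by RAW 264.7 cells, and 4 μg/mL LPS is a strong stimulus, so any reduction should be small relative to ordinary replicate variation. I will use LPS plus vehicle as the 100% reference for calculating extract inhibition. The expectation holds: both conditions should give essentially the same nitrite, roughly tens of micromolar and well above untreated cells.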